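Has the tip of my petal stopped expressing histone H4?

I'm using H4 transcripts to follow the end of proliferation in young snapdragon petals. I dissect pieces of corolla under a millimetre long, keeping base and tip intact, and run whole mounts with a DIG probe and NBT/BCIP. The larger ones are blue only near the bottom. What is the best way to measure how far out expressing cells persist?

Most people threshold the blue area and measure its length, but this treats unstained tissue as negative. As expressing cells become sparse, NBT/BCIP may fail to reveal the stragglers, and those are the very cells that define your limit.

I would keep the probe and change to tyramide detection on a new batch. Once the stringency washes are finished, quench with peroxide and block. Use mouse anti-DIG and then a peroxidase-coupled secondary, washing off each, before adding Alexa Fluor 488 tyramide. Tune antibody strength and development time against a sense probe, which should show nothing.

Next, leave the tissue in ClearSee containing 1% Calcofluor White for two days to clear it and outline the cells. Collect confocal stacks throughout, especially where you saw no blue. Count a cell when grouped dots sit inside its outline, and report its distance from the base divided by petal length.

I'm extrapolating from limited evidence on SPCH in leaves, and an abundant transcript like H4 may be fine. Split the batch between both detection methods to find out.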